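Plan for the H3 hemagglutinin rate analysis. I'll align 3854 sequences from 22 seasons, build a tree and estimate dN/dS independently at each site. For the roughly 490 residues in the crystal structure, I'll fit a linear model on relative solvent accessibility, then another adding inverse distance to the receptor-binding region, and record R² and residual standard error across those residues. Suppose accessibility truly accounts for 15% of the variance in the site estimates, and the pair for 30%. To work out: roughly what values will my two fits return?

My first thought is that site-by-site dN/dS estimates are noisy, and noise in a response lowers R². But the 15% and 30% are already shares of the variance in the estimates, so that noise is included. Discounting them again would count it twice.

Next I wonder about overfitting, since I'm scoring the models on the residues used to fit them. The expected inflation is roughly the number of predictors times the unexplained fraction, divided by the number of residues. With about 490 residues, that comes to 0.002 for the first model and 0.003 for the second, which is negligible.

Neighbouring residues may also have correlated residuals, and a few fast sites could carry considerable weight. With independent, well-behaved errors, I'd expect a sampling uncertainty of roughly 0.03 to 0.04 in each R². Clustering and skew could widen that, but I see no reason for them to shift either value enough to erase a doubling.

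So I expect R² of about 0.15 for accessibility alone and about 0.30 with inverse distance added. The residual standard error will be close to the standard deviation of the site estimates multiplied by the square root of the unexplained fraction. That gives about 0.92 and 0.84 times that standard deviation, a fall of roughly 9%. I need the actual spread for absolute values, but if it were 0.5, for example, the errors would be about 0.46 and 0.42.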